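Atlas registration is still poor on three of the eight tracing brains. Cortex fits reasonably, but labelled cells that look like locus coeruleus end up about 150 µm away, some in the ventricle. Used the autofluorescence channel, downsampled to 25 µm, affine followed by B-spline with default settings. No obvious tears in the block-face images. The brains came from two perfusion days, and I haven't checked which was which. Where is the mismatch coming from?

My best bet is a local misfit around the fourth ventricle. Its size and the angle between brainstem and cerebellum vary with perfusion and handling, while a default registration is dominated by the larger forebrain. Locus coeruleus sits right beside the ventricle, so a small error puts cells inside it.

Look up the perfusion days, then overlay the cells on each brain's own downsampled autofluorescence, and the atlas outlines on that. Those checks should separate three causes.

1. The ventricle is swollen or collapsed. Cells lie in tissue, but the atlas ventricle has the wrong outline, and the bad brains may share a perfusion day. Run a second registration restricted to the pons, starting from your current result. Try mutual information with a final B-spline grid of 200 to 400 µm and a bending penalty. Mask out the lumen if it drags nearby tissue.
2. The hindbrain is bent or cut short. Here the outer pons and other landmarks are displaced too, often most clearly in sagittal view. Crop the atlas to the tissue you actually imaged, then give the brainstem its own affine and B-spline, excluding the cerebellum.
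3. The cell coordinates are being mapped incorrectly. Suspect this if cells are already misplaced on the downsampled image, or if the anatomy fits but the points don't. Compare voxel sizes, cropping offsets and section counts with a good brain. Check transform direction too, since elastix maps points from fixed to moving space.

If automatic fitting still fails, place 15 to 20 landmarks in BigWarp, using the ventricular floor, superior cerebellar peduncles and genu of the facial nerve. Hold a few back to measure error, and don't use the traced cells as landmarks, since that assumes the answer. Apply the same accuracy check to all eight brains.

Even a good fit is marginal for a nucleus this narrow. If you kept the sections, tyrosine hydroxylase staining is the best confirmation that the cells belong to locus coeruleus.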